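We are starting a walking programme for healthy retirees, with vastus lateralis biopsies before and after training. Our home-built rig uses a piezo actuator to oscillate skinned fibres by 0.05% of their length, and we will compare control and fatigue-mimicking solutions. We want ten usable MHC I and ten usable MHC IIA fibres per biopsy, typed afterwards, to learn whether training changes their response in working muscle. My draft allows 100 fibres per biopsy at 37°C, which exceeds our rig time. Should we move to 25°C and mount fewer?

Stay at 37°C and plan on about 33 fibres per biopsy. Your draft makes sense only if most fibres of one type fail. Fast fibres have that reputation, but it appears to reflect attachment and imposed movement as well as heat. With the preparation below, expect about 5% exclusions in either type. Moving to 25°C could mislead you, because high phosphate with acidosis can slow IIA kinetics there while quickening them at 37°C.

1. Apply dye-marked glutaraldehyde to both ends, leaving 1–2 mm between them, and attach new T-clips over the fixed tissue.
2. Make the solutions with 5 mM ATP, 15 mM creatine phosphate, creatine kinase and 1 mM dithiothreitol.
3. Give one maximal activation at 15°C and a sarcomere length of 2.65 µm. Relax and restore that length.
4. Take 1–2 minutes to reach 37°C in relaxing solution. Reset the force baseline and move through low-EGTA pre-activating solution.
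5. Measure plateau tension in both solutions in random order. Without relaxing, repeat that order with 3–200 Hz sweeps of about 40 seconds each. Verify that your piezo delivers 0.05% throughout, and keep activation within about three minutes.
6. Fit Y(ω) = A(iω/α)^k − Biω/(2πb + iω) + Ciω/(2πc + iω), where ω is angular frequency and α = 1/s. A and k describe structural viscoelasticity, B and C are cross-bridge magnitudes, and 2πb and 2πc are force-production and detachment rates.
7. Read tension before and after every sweep, rejecting fibres that lose more than 10% or fit badly.

MHC I will probably be scarcer, at about 35%. Allowing a conservative 12% exclusion gives 10/(0.88 × 0.35), or 33 fibres. Revise the share from your gels and dissect spares for breakages.

These precautions have support from only one laboratory, and only as a package, so use them all. Compare tension loss across types, solutions and visits. If exclusions run clearly above 12%, examine your fixation and handling first.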